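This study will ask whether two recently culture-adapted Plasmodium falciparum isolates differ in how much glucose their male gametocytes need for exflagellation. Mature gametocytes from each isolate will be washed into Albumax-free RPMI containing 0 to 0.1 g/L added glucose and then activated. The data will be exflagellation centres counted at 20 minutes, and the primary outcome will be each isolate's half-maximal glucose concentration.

A glucose titration would ordinarily use serum-free medium, but exflagellation then fluctuates between runs even at saturating glucose, and that noise could pass for a difference between isolates. Standard 10% serum would instead flatten the curves by supplying about 500 µM glucose.

All washes and activation media will therefore provisionally contain 0.1% human serum from one pool. Its contribution of about 5 µM lies well below the expected midpoint near 100 µM, which should preserve maximal activity with glucose and give none without.

These expectations derive from one laboratory strain. Each isolate will first undergo a serum titration from 10% to zero, including 0.1%, with and without glucose, in at least three independent cultures. We will adopt a shared concentration at which glucose-fed samples consistently match their same-culture reference (glucose plus 10% serum) and unfed samples produce no centres.

Counts will be normalised to that reference and fitted with four-parameter curves. Background will be estimated as serum fraction × serum glucose + culture glucose × rⁿ, where r is the fraction of medium left after each of n washes. It must fall well below each curve's rise.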